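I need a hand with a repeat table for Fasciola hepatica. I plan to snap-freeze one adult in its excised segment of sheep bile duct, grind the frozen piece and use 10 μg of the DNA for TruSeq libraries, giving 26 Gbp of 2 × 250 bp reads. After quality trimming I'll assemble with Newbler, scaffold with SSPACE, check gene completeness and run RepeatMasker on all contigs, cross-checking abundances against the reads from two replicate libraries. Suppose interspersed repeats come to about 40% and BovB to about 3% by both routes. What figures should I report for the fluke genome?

The step that matters most is grinding the fluke inside its bile duct. An infected duct is thickened and full of epithelial, fibrous and inflammatory cells, and it can easily outweigh the worm. Each sheep nucleus also holds roughly twice as much DNA as a fluke nucleus. Sheep DNA could therefore be a large fraction of the extract, even the majority, and nothing in your pipeline removes it.

BovB makes up very roughly 10–20% of the sheep genome, so about 15–30% host DNA would supply your entire 3%. That is quite plausible here. At that level, 26 Gbp gives only about 1.5–3-fold sheep coverage, but this still yields many short contigs, and high-copy repeats are abundantly sampled. Running RepeatMasker on all contigs will count them. Agreement with the reads and between libraries offers no protection because they share the same DNA, and gene completeness can look good despite added sheep sequence. The 40% is compromised too, since sheep has a similar interspersed repeat content and a mixture would look unremarkable. Flukes may have their own BovB-related RTE elements, so you cannot simply subtract everything labelled BovB.

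I would report neither figure for the fluke genome. They describe a fluke and sheep mixture, and much of the ruminant-type BovB is probably from the host. If you have not yet frozen the sample, remove the adult from the duct, wash it, let it empty its gut in warm medium and extract from that alone. If the data already exist, map reads competitively against sheep and fluke references, estimate the host fraction from single-copy sequence, remove host reads and reassemble. Then build a de novo fluke repeat library and recalculate both percentages, stating the host fraction removed. Accept BovB copies as the fluke's own only where read pairs or long reads join them to unique fluke sequence at normal fluke coverage.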